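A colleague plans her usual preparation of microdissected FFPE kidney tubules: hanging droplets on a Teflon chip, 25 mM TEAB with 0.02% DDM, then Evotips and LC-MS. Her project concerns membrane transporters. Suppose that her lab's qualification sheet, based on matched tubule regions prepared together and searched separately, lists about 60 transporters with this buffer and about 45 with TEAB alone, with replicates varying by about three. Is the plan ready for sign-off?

Yes. The ingredient that deserves a second look is the detergent. When microdissected FFPE breast cancer tissue is digested in droplets hanging from a Teflon chip and transferred to Evotips, DDM reduces protein and peptide identifications, even at her concentration. For a new workflow of this kind, I would therefore recommend plain 25 mM TEAB. Because the outcome varies from lab to lab, I would also ask for a check on matched local material, with DDM staying only if it improved the relevant identifications by more than the replicate variation.

Her qualification sheet is that check. It covers her tissue and the proteins she cares about, and an advantage of about 15 transporters is well beyond a spread of three. The figures are also counts. A higher percentage of membrane proteins could simply reflect a shrinking total, whereas a higher count means that she identifies more of them.

Whatever makes DDM costly elsewhere, she has no reason to change this buffer or repeat the qualification. Sign off the plan with 0.02% DDM.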